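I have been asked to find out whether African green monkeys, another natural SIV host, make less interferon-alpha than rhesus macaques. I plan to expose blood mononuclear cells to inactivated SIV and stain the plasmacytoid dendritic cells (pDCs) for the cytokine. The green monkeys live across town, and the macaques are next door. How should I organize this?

The drive worries me most. In sooty mangabeys, a few hours between bleeding and stimulation may leave pDCs far less responsive, though that is little more than bench experience. I'll arrange to start cultures beside each colony, with equal handling times.

I also shouldn't wait for the response to build. With inactivated SIVmac239, mangabey and macaque interferon-alpha mRNA climbs several hundredfold in two hours, and the mangabey signal subsides first. I can't assume green monkeys follow either course. Still, brefeldin A only holds what hasn't been secreted, and informally it seems to work better early in both those species. I'll add 10 µg/ml at two hours and stain at 18, with unstimulated wells.

To check the timing, I'll follow mRNA, remembering that it doesn't prove protein production. I'll also divide draws from several animals per species into immediate and four-hour-delayed portions, blocking each at two, four or eight hours. I want more staining without more background. I'll describe green monkeys as deficient only if their fresh cells remain weak across animals at the best block time.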